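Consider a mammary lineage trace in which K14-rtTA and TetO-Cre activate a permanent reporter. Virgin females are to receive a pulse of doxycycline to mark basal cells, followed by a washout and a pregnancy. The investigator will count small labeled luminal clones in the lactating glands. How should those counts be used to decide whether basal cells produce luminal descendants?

Start with what the reporter records. A cell is labeled if recombination occurred in it or in any ancestor, at any time. A luminal clone can therefore come from a basal cell marked by the pulse, a luminal cell marked by the pulse, or a cell that recombined independently of doxycycline.

Call the numbers of such clones per amount of epithelium B, P and U. If clones are sparse enough to count separately, the rate in induced mice is approximately

I = B + P + U.

Reading every clone as evidence of bipotency sets both P and U to zero. Strictly basal labeling after the pulse supports doing so for P. It does not justify doing so for U, because this system produces small luminal clones in lactating mice that have never had doxycycline. Lengthening the washout cannot remove a term that needs no drug.

We therefore need animals in which B and P are zero by construction. Take several females with every transgene, never induce them, and collect them at the same parity and lactation day as traced mice from the same colony. Their rate, N, estimates U.

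For each mouse, divide the luminal clone count by the amount of epithelium scored. Record labeled basal neighbors too, as their absence favors an event within the luminal lineage. Then average the rates in each group. To the extent that background is the same in both groups and simply adds to the signal, a provisional correction is

D = mean(I) − mean(N) ≈ B + P.

Its standard error is √(s₁²/n₁ + s₂²/n₂), where each s is a group's standard deviation among mice and each n is its number of mice.

The decision follows from these terms. Without N, leave the origin unassigned. If I and N are similar, report leak as the favored reading. If D is clearly positive, exclude P by examining glands just after the pulse, and claim basal origin only when an independent trace supports it.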